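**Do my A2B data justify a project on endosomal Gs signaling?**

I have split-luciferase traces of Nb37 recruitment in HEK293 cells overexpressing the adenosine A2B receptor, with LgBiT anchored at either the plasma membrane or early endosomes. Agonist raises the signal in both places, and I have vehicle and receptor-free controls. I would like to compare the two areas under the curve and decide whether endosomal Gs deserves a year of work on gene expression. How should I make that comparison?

**Best answer**

Find out how much of each curve is Gs before you commit. A2B also activates Gq/11, and Nb37 responds to that despite its reputation as a Gs sensor. For this receptor, expect most of the endosomal response to depend on Gq/11. Your controls cannot reveal this, because the extra signal also requires agonist and receptor.

Repeat both locations with the cell suspension divided in two. Give one half 1 µM YM-254890 to block Gq/11 and the other matched 0.1% DMSO. Incubate for 30 minutes at 37°C and leave the drug in for the whole recording. Read five minutes of baseline, then 30 minutes with agonist or vehicle.

Divide each well by its mean baseline and subtract the mean vehicle trace from the same pretreatment. The response surviving YM-254890 is your Gs component. Inspect the complete curves, then integrate the inhibitor traces and base your decision on those.

DMSO minus inhibitor estimates the Gq/11 part, although crosstalk could make that inexact. Measure each compartment separately, since a surface correction will not carry over to endosomes.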